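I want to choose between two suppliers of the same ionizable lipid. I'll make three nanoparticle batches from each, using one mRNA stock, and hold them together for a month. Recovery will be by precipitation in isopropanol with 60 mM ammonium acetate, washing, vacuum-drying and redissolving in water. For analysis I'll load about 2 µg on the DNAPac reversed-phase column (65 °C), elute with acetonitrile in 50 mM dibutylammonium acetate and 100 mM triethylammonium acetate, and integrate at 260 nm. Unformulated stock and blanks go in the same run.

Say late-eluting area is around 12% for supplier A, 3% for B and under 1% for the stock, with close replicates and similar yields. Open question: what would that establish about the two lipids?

On an ion-pair reversed-phase column, later elution generally indicates more hydrophobic RNA, as expected when lipid becomes covalently attached. Could precipitation, drying or the column have produced the late material instead? The stock gives under 1%, so chromatography alone contributes little. A and B contain the same mRNA and nominally the same lipid, and go through identical recovery, so a general handling artefact should appear in both. B limits that shared contribution to about 3%, leaving the nine-point gap unexplained by workup. Also, 65 °C and acetonitrile disrupt most noncovalent RNA aggregates and lipid association. Similar yields argue against selective recovery, and close replicates argue against one bad preparation.

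The difference therefore follows the lipid source. The likely cause is a higher level of reactive impurities in A, such as aldehydes arising from oxidation of the amino lipid, which form adducts with mRNA bases. Retention time alone does not identify the chemistry, but that identification is unnecessary for choosing between them. The percentages describe the share of RNA eluting late, and one adduct can be enough to shift a whole transcript.

For the lots tested and this month of storage, A's lipid produces about four times as much late-eluting, most likely lipid-adducted mRNA as B's, at 12% against 3%. B preserves the mRNA better, and is the supplier to choose on this measure.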